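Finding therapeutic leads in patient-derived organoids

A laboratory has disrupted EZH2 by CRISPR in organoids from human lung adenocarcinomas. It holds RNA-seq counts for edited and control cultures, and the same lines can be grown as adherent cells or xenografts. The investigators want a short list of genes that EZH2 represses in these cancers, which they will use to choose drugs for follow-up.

The genes released by EZH2 loss depend on how cells are grown, so a standard Polycomb target list is a poor benchmark. In mouse lung adenocarcinoma, Hox genes switch on in null monolayers yet remain off in tumoroids and tumors. Null tumoroids retain H3K27me3 at Hox and other master-regulator promoters, while lineage genes such as Foxp2 shed it and respond. The evidence comes from one model, and medium may matter alongside geometry. The following procedure tests whether human material behaves similarly.

1. Draw expectations from other 3D cultures. Provisionally, expect silent HOX genes to remain silent and lung lineage genes to change.

2. Add adherent cultures and sorted xenograft cells, and measure the S-phase fraction of each preparation. Calculate edited versus control differences within each system. Signatures can move in opposite directions and cancel when pooled.

3. Read absolute HOX counts before discarding weakly expressed genes. Record silent genes as unexpressed and disregard their fold changes.

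4. Establish editing success from loss of EZH2 protein and reduced bulk H3K27me3. Never reject a line for lacking HOX induction.

5. Locate the remaining H3K27me3 in the organoids by ChIP-seq or CUT&RUN. Select genes elevated in both organoids and xenograft cells, with log fold change above 0.5 and FDR below 0.05. Keep those whose peaks vanish or decline at least twofold. This step matters because many expression changes occur without local loss of the mark.

6. Reintroduce EZH2. A methylation-dependent target should be repressed by the normal enzyme but not by a catalytically inactive version.

7. Evaluate drugs in organoids and grafts, since flat cultures can miss vulnerabilities such as sensitivity to BET inhibition.

Reassess the list before applying it to EZH2 inhibitors, which can strip more peaks than deletion, or to EED or SUZ12 loss, which disables all PRC2.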